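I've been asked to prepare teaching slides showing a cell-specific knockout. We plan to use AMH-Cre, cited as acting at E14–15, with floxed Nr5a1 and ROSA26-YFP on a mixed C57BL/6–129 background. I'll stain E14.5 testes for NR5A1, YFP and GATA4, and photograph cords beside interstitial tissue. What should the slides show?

Fading AMH and SOX9 could make mutant Sertoli cells hard to find, but I'm using GATA4 and cord position, which still work then.

I am relying on a quoted deletion date, and those only set a latest limit on onset. They mislead when a younger sample is assumed to be intact. With this driver, essentially all Sertoli cells can be YFP-positive by E12.5 and lose NR5A1 about a day later, so dating onset takes samples before E12.5.

My only stage is E14.5, though, and I want it to show loss. Earlier action just gives the protein longer to clear.

I expect YFP-positive Sertoli cells without NR5A1, next to Leydig cells that retain it. Timing reports are mixed between labs, and reading these slides will itself check the loss in our colony. I'll collect E14.5 as planned, with no younger litters.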